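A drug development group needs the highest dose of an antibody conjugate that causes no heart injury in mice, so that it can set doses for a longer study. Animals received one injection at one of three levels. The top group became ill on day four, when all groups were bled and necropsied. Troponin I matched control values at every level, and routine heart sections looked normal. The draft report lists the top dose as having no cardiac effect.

Circulating troponin reflects recent leakage from heart cells, and it can disappear while the damage remains. Let C be the concentration above baseline, R the release rate per unit volume and k the clearance constant. Then, approximately, dC/dt = R − kC.

Before leakage starts, C is zero. During steady leakage it approaches R/k, so even a quickly cleared marker can stay high for a day or more. Once leakage stops, C decays exponentially. A baseline value on day four therefore fits either an unharmed heart or an injury whose release has ended. Routine sections cannot reliably separate these, since they can miss injury in mice.

The dose limit must therefore come from samples taken during release, which can precede illness by about two days. Repeat each dose with bleeds at roughly 24 and 48 hours, ideally also 6–8 hours, alongside identically bled vehicle groups. Findings conflict on whether elevation survives to 48 hours, so confirm the window locally with a time course. Take the highest dose below any that raises troponin, and state which times support it.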